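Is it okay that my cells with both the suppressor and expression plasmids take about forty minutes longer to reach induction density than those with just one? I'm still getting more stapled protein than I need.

Yes, that's normal, and with more stapled protein than you need there's no reason to change anything. The cells are maintaining a second plasmid, coping with a second antibiotic and making the suppressor tRNA and synthetase, all of which slow growth a little. Forty minutes is a modest price for that.

Keep inducing at your usual OD, and start the culture earlier if the wait is inconvenient. Jot down the time to induction and the yield for each prep so you have a baseline. If the delay ever stretches to hours or the yield starts falling, a fresh transformation is the first thing to try.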